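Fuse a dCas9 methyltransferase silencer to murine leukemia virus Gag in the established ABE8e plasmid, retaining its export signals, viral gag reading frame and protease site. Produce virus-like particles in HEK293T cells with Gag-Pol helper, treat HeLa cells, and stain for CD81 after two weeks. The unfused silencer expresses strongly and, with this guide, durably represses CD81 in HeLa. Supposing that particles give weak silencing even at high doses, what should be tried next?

A locus that resists lasting methylation is the obvious suspect, but the unfused silencer's performance excludes it. The untested element is the joining of a proven protein to a recycled packaging domain. The two are translated as a unit, so the domain's coding sequence may cap production. Adding more of the finished preparation need not compensate, because poorly filled carriers can compete for entry.

In this protocol, Gag could restrict silencer synthesis while the helper goes on releasing particles. The preparation would look plentiful, and effort would be wasted on stronger repressor domains.

Test packaging first. Native Gag sequence can limit a fusion whose cargo expresses well alone, even in a backbone that works with ABE8e. For AncBE4max, human codon optimization of Gag brings roughly a twofold gain in cargo. The reason is unresolved and silencers are untested, so treat the following as a diagnostic.

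1. Recode only the fusion's Gag for human cells, preserving every amino acid and leaving the helper untouched.
2. Make both versions on the same day, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.
3. Measure Cas9 relative to p30 capsid by ELISA, and compare silencing across matched doses.
4. If both increase, keep the recoded construct. If loading stays flat, check fusion expression and vary the fusion-to-helper ratio. If only loading increases, investigate guide loading, cargo release and enzyme activity.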